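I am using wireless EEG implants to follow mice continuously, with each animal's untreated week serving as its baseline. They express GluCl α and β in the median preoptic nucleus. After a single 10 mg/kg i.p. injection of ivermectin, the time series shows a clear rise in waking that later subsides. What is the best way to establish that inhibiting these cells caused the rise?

Most people would add a vehicle injection and fit an interrupted time-series model. That accounts for handling and daily rhythms, but drug exposure still starts and fades along with silencing. Your dose can produce extra waking and a loss of NREM and REM sleep without any working channel. For now, say only that the trace matches ivermectin's own action.

Implant mice given the same surgery with β alone. Record 24 baseline hours and at least 48 hours after 5 mg/kg, checking that confidence intervals rule out sleep shifts of the size you seek. Confirm silencing in α+β mice on day two with c-Fos and a cell marker. Dropping to 2.5 mg/kg risks losing the effect altogether. This slim range is not well established, which makes both checks necessary.

Once a dose passes, give both groups vehicle and then ivermectin at the same circadian time, with four recording days apiece. Within each day's light and dark phases, take the α+β drug-minus-vehicle difference, subtract its β-only counterpart, and test the group × treatment interaction.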